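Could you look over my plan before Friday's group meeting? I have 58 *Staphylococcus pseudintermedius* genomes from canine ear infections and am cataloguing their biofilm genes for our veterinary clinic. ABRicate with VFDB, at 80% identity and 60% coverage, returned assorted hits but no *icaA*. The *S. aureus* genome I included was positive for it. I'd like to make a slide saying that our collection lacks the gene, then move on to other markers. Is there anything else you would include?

Hold that slide, because your control only shows that you can detect the *S. aureus* version. The same screen can miss *ail* in all *Yersinia enterocolitica* carriers while finding other virulence genes and *Y. pseudotuberculosis ail*, probably because the reference is too divergent. I can't say that this affects your gene, but here is how to find out.

1. Check which species supplied your database's *icaA*.
2. Most importantly, put a known *icaA*-positive *S. pseudintermedius* genome through the unchanged command. If it fails, your blanks say nothing about carriage.
3. Annotate all the assemblies with Bakta and extract the candidates.
4. Align them to *S. pseudintermedius icaA*, since other glycosyltransferases can get similar labels. Set cutoffs that distinguish known carriers from non-carriers instead of just relaxing them.
5. Compare the calls with sequence types and the rest of the operon. Finding *icaD*, *icaB* and *icaC* alone suggests a missed gene.

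If this is unfinished on Friday, label carriage as undetermined. Otherwise, show the confirmed count with your methods, database version, thresholds and control results.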